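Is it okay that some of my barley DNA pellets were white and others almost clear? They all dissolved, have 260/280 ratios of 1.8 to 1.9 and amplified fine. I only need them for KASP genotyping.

Yes, that's normal, and your DNA is fine for KASP. Clean DNA pellets are often glassy, while whiter ones usually hold a little more salt or starch, or simply dried differently. Yours dissolved, have good ratios and, most usefully, amplified, so there's no reason to clean them again.

Dilute them to roughly similar concentrations, around 5 to 10 ng/µl, since even input gives tighter clusters. Include a couple of no-template wells and known genotypes if you have them, and go ahead with your plates.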